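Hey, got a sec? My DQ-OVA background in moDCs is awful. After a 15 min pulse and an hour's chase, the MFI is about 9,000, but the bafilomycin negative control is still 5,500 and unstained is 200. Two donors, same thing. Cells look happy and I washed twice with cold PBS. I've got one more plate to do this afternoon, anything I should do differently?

My best bet is incomplete baf inhibition. This afternoon, pretreat with a fresh aliquot at 100 to 200 nM for 45 to 60 minutes, and keep it in both the pulse and the chase.

I'd also add these wells to identify the background:

- Harvest one straight after the pulse, with baf. If it's already near 5,500, the signal comes from the reagent or early cleavage. If it climbs during the chase, proteolysis is continuing.
- Combine baf with about 20 µM E-64d and 100 µM leupeptin throughout. A further drop means residual protease activity, which is plausible because cathepsin S works near neutral pH.
- Pulse and hold one on ice. A high signal means surface binding of already fluorescent material, so wash three times with cold PBS containing 2% FBS.

Use a fresh DQ-OVA aliquot if you can, spin it at top speed for five minutes to remove aggregates, and come down to 10 µg/ml if you're above that. Keep harvested cells on ice and run them promptly.

Don't expect baf to reach 200, since even intact DQ-OVA fluoresces a little. Baf can also leave some acidification, even at high doses. That may not apply to your moDCs, so if the signal still climbs, try 20 mM ammonium chloride throughout and check both treatments with a pH probe. If the floor stays high, report the increase over each condition's own zero-chase value, and add a two-hour chase to widen the window.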